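A crop scientist would naturally assume that a wheat leaf reads equally wet from either side. Yet some infrared reflectance indices make the underside look wetter, probably because structure or composition also affects those wavelengths. The gap can exceed the effect of irrigation. My note from this reading is that a proxy can shift while its target stays put.

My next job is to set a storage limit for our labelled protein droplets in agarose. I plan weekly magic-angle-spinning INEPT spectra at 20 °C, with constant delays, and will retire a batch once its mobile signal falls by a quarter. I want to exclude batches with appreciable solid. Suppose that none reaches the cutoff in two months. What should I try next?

My cutoff also trusts a proxy with two inputs, and a gain in one can hide a loss in the other. Mobile protein corresponds to leaf water, and tumbling rate to leaf structure. I could end up approving batches full of solid. Unlike the crop scientist, who can keep to one face, I can't hold the second input fixed.

Ageing droplets can give larger, narrower INEPT peaks even with solid present, probably because their remaining liquid protein tumbles faster. Published experience is mixed, so I'll check ours by comparing linewidths and measuring proton and carbon T2 in fresh and old batches.

Next I'll add cross-polarization, which detects rigid protein, starting straight after packing and repeating over two days, because solid can appear within hours. I'll then plot both signals weekly on separate curves, allowing INEPT to rise after the rigid signal levels off, and base the storage limit on cross-polarization.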